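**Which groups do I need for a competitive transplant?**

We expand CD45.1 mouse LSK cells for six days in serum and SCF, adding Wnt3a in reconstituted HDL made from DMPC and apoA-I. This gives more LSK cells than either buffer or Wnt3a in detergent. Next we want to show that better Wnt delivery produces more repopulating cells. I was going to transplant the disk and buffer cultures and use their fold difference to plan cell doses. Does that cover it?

**Best answer**

That design could credit Wnt delivery with a benefit that comes partly from the particles. Cargo-free disks can increase both total cells and absolute LSK numbers in cultures like yours. Your detergent comparison does not separate the two, because it also lacks disks.

You might expect HDL to work against you, making your estimate conservative. However, suppression is mostly seen in mutant or fat-fed mice and LDL-stimulated cultures, where HDL may be undoing cholesterol-driven proliferation. Normal sorted cells can respond the opposite way.

Before committing animals, do the following.

1. Set up buffer, empty-disk and Wnt3a-disk cultures from each sort. The empty-disk arm is the essential addition.
2. Match lipid composition, total lipid, apoA-I, residual detergent and feeding. Match the whole preparation, since some particles in your loaded stock may carry no Wnt3a.
3. Test several empty-disk doses for the full six days. The effect rests on little evidence, has no known mechanism, and may change with dose or cytokines.
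4. Multiply each viable count by its LSK fraction, and report both total and LSK numbers.
5. Within each experiment, take empty/buffer as the carrier effect and loaded/empty as the added Wnt3a effect. Analyze independent experiments with paired comparisons.
6. Assess signaling separately. Empty disks can expand cells while β-catenin stays flat, so a negative blot is no reason to drop that arm.
7. Transplant all three groups, giving the progeny of equal starting cell numbers against a fixed competitor dose. Follow long-term multilineage reconstitution, using limiting dilution if you want stem cell numbers.

Plan around the loaded-versus-empty comparison, which will probably show a smaller difference than loaded versus buffer. Use a range of cell doses, because LSK is only a surface phenotype and extra LSK cells may not engraft. You can attribute additional repopulating activity to Wnt3a only if the loaded-disk cultures outperform the empty-disk cultures.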